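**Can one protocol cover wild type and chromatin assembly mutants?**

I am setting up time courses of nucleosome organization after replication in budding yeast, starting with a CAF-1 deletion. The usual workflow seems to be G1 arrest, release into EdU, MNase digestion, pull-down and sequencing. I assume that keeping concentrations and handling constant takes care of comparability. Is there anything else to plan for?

Equal treatment can have unequal effects. Wild type handles 50 μM EdU, but cac1Δ can suffer checkpoint activation and severe S-phase disruption, which later collection does not undo.

Use heavy-to-light labelling for mutant and control alike, since isotopes preserve DNA chemistry. Label fully with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Give alpha factor for 90 minutes in heavy medium and 60 in light, then release without EdU at 23°C and fix throughout S phase.

After MNase, resolve purified DNA in CsCl at 1.4 g per gram of Tris-EDTA. In a vertical rotor, step down from 65,000 rpm (50 hours) through 50,000 (18 hours) to 28,000 (3.5 hours). Replicated fragments are heavy-light, while unreplicated ones remain heavy-heavy. Dialyse and sequence both, verify similar replication across strains, and compare nucleosome positions.

EdU still wins for the earliest kinetics in tolerant strains, and a 10-minute, 100 μM pulse gives an asynchronous cac1Δ snapshot. The warning comes from qualitative evidence in one mutant. For other mutants, lower doses or chases, first test progression and checkpoint activation with and without label.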